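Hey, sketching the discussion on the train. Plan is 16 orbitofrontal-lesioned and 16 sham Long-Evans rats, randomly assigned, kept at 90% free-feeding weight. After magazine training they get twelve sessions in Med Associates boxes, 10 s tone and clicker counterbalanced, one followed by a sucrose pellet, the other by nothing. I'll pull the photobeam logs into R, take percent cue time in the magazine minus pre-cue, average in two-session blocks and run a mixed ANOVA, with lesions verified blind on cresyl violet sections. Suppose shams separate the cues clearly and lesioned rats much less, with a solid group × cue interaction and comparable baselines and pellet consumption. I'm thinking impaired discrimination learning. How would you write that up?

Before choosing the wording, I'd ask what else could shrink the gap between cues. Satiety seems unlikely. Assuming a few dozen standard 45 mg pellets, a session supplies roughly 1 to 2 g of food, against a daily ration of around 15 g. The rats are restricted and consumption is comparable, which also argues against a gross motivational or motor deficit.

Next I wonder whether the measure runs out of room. Comparable baselines leave both groups similar room to rise, so a ceiling is an unlikely explanation. But must a rat that expects sucrose show it by staying in the magazine? The pellet comes regardless. Imagine one rat waiting inside for six seconds and another making four half-second visits, with both ignoring the unrewarded cue. Both discriminate perfectly, yet the second earns a third of the score. Another might simply arrive sooner for the rewarded cue. An orbitofrontal lesion could plausibly turn waiting into checking without altering baseline activity or appetite, so time alone risks mistaking a change of style for a failure to learn.

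I'd hold the learning claim and score entries and latency to first entry from the same photobeam logs, assigning the full 10 s to trials without a visit. Analyze all three measures with the same ANOVA and plot them rat by rat, because a group mean can blur a mixture of styles.

If the deficit runs through all three, write: "Orbitofrontal lesions impaired discrimination across magazine time, entries and latency." If lesioned rats discriminate normally on entries or latency, the discussion should instead describe altered responding with evidence of preserved discrimination.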